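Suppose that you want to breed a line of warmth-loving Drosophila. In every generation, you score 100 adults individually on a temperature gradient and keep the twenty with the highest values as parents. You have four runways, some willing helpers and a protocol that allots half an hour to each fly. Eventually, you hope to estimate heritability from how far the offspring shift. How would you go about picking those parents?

Score each fly with one temperature reading, taken where it sits three minutes after release. Alone, it has settled by then, and further waiting changes little. Half-hour trials would occupy your runways all day, and because flies choose warmer spots later on, you would partly be selecting whoever was tested last, which lowers your heritability estimate. With ninety seconds of handling, four runways finish all hundred inside a fixed two-hour window. This timing is only lightly tested, so check it against ten- and twenty-minute readings in your stock before trusting the ranking.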